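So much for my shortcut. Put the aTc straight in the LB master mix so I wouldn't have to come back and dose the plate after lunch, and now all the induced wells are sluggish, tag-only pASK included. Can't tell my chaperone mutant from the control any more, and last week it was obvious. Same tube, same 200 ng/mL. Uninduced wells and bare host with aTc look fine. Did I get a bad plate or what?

Your plate is probably fine, and the shortcut is the likely culprit. With aTc in the master mix, the cells are induced from inoculation, which can slow cells carrying even tag-only pASK while leaving the bare host unharmed. The mechanism is unclear, but that shared slowdown can swamp your mutant's phenotype. Healthy uninduced wells and a healthy bare host with aTc argue against bad plastic or plain drug toxicity.

I would go back to dosing at last week's density for the real comparison. If you didn't record it, start at OD600 0.5 (cuvette equivalent), and check that tag-only curves overlap with and without aTc. If you still want your afternoon free, these are the options:

- Grow the cultures uninduced to that density first, then dispense them undiluted into wells containing aTc and start the reader. This is closest to what worked, though you need to start the cultures earlier.
- Use the reader's injector, if it has one, to add aTc at a set time.
- Keep aTc in the mix but lower the dose, and inoculate with exponential cells. This is the easiest, but it is still early induction, so the slowdown may persist. Partial induction can also be uneven between cells and may not stress the mutant enough.

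One plate should settle it. Run mutant and control, each with its tag-only counterpart, in triplicate with 0, 5, 10, 25, 50 and 200 ng/mL from the start, alongside 200 ng/mL added at the old time. Use the same starters and match the starting density and solvent. If late dosing restores the difference, timing was the problem, and any early dose that preserves the difference while tag-only grows normally is your new shortcut. If late dosing fails too, restreak or retransform and confirm the mutant, since chaperone mutants can pick up suppressors.

Don't start anything from the sluggish wells, even if they eventually catch up, because prolonged induction selects for cells that have stopped expressing.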